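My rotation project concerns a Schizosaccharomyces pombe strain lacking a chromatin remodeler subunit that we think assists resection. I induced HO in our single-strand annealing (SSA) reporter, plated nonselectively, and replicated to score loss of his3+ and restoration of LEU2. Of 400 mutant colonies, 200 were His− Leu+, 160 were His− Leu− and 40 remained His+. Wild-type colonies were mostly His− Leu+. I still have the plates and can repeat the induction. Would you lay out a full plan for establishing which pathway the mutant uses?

Your answer depends mostly on the DNA in those 160 double negatives. It is tempting to score them as end joining, but colonies carrying the SSA product can fail to grow on the selective replica. Before background correction, your counts fit anything from 50% to 90% SSA, and repeating the plating cannot settle it.

1. Label the double negatives unassigned. Recover at least 10–20 per strain from the nonselective plates.

2. Amplify and sequence their reporter junctions beside parental and Leu+ controls. Score SSA when LEU2 is intact and the intervening DNA is gone. Score end joining only when the read shows such a junction. Leave failed amplifications unresolved.

3. For each strain, calculate f, the fraction of tested double negatives with the SSA product. SSA among your mutant survivors is (200 + f × 160) / 400, which you should then correct for uninduced background. Attach a binomial interval to f. Even if all 20 picks were SSA, the lower 95% limit would be roughly 83%, so sequence more if a minor pathway matters.

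4. Induce again and collect DNA at several times through 24 hours. Measure cutting by qPCR across the HO site relative to an uncut locus.

5. In those samples, measure the rebuilt junction by qPCR and divide by each strain's 24-hour value. This reveals delayed SSA without relying on LEU2 expression. Compare it with the cutting curves, because slower cutting delays product even after normalization.

6. Present survival, timing and junction type as separate results. Poor survival with late product and normal junctions points to inefficient or delayed SSA and does not imply extra end joining.

7. Restreak confirmed SSA clones without leucine and incubate longer. Eventual growth would suggest a lag or reversible silencing.

Why such colonies fail is unknown, and the evidence is limited to a small amount of work with one reporter. Yours could be true end-joining products, in which case your plate counts need no reclassification.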